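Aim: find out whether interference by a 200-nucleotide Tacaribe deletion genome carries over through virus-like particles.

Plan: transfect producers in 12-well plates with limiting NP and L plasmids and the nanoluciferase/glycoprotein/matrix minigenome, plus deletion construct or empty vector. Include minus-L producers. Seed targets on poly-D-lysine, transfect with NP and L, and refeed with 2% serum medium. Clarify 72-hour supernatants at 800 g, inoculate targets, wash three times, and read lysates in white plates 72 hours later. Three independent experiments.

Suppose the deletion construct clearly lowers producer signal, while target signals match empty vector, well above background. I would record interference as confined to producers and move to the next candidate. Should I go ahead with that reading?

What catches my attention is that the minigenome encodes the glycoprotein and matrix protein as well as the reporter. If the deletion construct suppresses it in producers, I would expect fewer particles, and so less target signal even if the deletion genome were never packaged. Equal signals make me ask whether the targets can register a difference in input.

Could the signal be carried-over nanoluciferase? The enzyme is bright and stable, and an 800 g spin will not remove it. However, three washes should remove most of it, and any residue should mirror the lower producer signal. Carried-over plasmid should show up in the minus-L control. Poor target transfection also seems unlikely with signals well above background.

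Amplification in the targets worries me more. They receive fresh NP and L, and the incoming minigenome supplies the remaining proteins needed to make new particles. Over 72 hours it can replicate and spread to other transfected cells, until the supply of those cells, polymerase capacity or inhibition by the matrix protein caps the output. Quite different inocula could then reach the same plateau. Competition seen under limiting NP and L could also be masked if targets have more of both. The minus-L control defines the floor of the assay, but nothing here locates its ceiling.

Both worries lead back to the target transfection, so do the targets need it at all? Particles carry their own NP and L on the packaged genome, and nanoluciferase may be bright enough to report that activity alone. In untransfected cells, machinery would stay scarce, and signal should depend on what arrived. Diluting the inoculum might avoid a plateau, but would leave in place the extra supply that could relieve competition.

I would not record interference as confined to producers, because the target helpers risk hiding it. I would split each supernatant between untransfected targets, as the primary readout, and targets given NP and L. I would also confirm that the untransfected control signal clearly exceeds minus-L background and falls on dilution. A deletion-to-empty-vector ratio below one only in untransfected cells would show that the effect carries over and the helpers masked it. If that ratio also stays near one, I would move on.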